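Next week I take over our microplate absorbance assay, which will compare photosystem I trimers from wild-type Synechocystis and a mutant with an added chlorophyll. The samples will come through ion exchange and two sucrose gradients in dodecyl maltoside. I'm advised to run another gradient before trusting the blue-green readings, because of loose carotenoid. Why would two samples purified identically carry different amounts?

Why they differ is unknown: chance carryover and a real strain difference are both possible. I do know that hydrophobic carotenoids can travel with solubilized complexes, and that a wild-type excess makes the mutant look depleted at 350–520 nm. My plate reader counts that pigment just as a cuvette instrument would. In wild-type and Red_a trimers, another gradient largely removes this signal, whatever its origin, and barely affects the red difference. I'll save initial readings, spin both samples through 10–30% sucrose for 12 hours at 242,832 × g, reread the trimer bands, and credit only persistent differences to integral pigments.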